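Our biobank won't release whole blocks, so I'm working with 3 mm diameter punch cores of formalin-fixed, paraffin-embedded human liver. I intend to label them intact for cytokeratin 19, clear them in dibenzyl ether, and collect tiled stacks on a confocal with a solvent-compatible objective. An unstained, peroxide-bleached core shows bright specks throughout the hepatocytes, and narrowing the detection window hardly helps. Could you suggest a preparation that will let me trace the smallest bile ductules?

Pigment quenched with copper stays dim through weeks of staining and clearing, whereas antibody signal already present in thick tissue is suppressed along with it. Your cores should therefore meet copper before any antibody, whichever microscope you use. Quenching last, as one does with slides, could cost you the faintest ductules, and washing may not bring them back.

Shake gently throughout, at room temperature except where noted.

1. Remove the paraffin and rehydrate. Take the cores up a tetrahydrofuran (THF) series, leave them overnight in 2:1 dichloromethane:THF, and rehydrate again.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in the dark at 4°C. Follow with two one-hour PBS washes.
3. Soak for three hours, protected from light, in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5.
4. Give two more one-hour PBS washes and one overnight.
5. If pilot staining is weak, use 10–30% formic acid for three hours and wash. Hot citrate or Tris-EDTA can destroy the tissue.
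6. Permeabilize, block, and label at 37°C, allowing up to four weeks. To avoid staining only the rim, build up the antibody, for instance with four 1:800 additions half a week apart for a final 1:200.
7. Wash, dehydrate through THF, delipidate in dichloromethane, and transfer to dibenzyl ether.

Support for this order is qualitative, and other groups have had mixed outcomes. Begin with neighboring cores prepared with and without copper, including no-primary controls for both. Keep laser power, gain, and pinhole identical, and record background and background-subtracted ductule intensity at the edge and the center. Proceed if the specks fade and the ductules keep their brightness.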